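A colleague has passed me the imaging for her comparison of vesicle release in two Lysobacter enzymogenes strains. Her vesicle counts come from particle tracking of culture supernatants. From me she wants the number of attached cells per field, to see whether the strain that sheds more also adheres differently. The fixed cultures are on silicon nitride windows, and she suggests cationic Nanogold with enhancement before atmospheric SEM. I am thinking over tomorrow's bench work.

Enhanced Nanogold is the standard choice, and its weakness is that free vesicles barely show, so counting them in those images can hide strain differences. For that purpose I would follow it with osmium, thiocarbohydrazide, more osmium, uranyl acetate and lead. Here, though, the vesicle numbers come from supernatants, and my images only have to reveal whole cells, which gold does clearly. Her suggestion stands. Tomorrow I'll label for 20 minutes at 6 µM, wash, enhance for 10 minutes, wash again and count the bacteria under glucose solution.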